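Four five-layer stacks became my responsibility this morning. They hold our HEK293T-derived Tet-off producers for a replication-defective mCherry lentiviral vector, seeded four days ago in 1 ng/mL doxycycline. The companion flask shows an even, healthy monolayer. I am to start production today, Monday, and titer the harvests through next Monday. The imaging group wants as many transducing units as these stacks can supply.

I will induce without rinsing. A wash looks thorough, but tends to leave the overall yield smaller and less predictable, probably by loosening the monolayer.

Each stack gets a gentle drain and an immediate, slow refill with 650 mL of warm doxycycline-free complete medium. With 10 mL retained, the drug falls to 1 × 10/660, or about 0.015 ng/mL. Tuesday's discard and refeed will dilute it further, and daily harvests start Wednesday. I will watch detachment and judge success by summed titer × volume per cm², however Wednesday's titer looks.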